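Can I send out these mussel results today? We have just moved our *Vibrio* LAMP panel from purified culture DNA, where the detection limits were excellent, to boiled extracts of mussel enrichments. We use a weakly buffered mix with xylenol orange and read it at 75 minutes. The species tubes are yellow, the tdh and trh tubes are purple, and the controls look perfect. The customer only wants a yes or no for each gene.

What stands out is that your detection limits all come from purified DNA. In mussel extract, an individual primer set may amplify too weakly to acidify the mix, leaving a purple tube that contains product. Your species reaction uses different primers, so it cannot vouch for the others, and neither can a strong control.

Run tdh and trh on those extracts by qPCR or buffered LAMP first. If the report must go today without that, write "not detected by colour, unconfirmed". You can also put the purple reactions on a gel in a separate room. A ladder shows hidden amplification, although an empty lane settles less.

To avoid retesting forever, add tenfold steps of 1 to 10,000 CFU to replicate portions of target-free mussel, then enrich and boil as usual. Find each gene's limit by colour, gel and reference assay. Wherever colour keeps up, you can drop confirmation. Wherever it lags, keep confirming. Reading at 90 minutes might help, but that needs its own validation, including negative controls.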